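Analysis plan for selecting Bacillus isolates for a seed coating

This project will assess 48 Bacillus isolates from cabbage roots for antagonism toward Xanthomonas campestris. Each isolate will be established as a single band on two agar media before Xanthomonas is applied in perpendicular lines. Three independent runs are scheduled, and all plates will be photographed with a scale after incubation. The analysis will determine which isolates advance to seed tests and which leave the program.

Every indicator streak will be scored over its full length against a control without Bacillus. Indicators sometimes grow beside a producer while being suppressed at a distance, so scoring only the adjacent gap could eliminate an active isolate. Evidence for this pattern is limited to Streptomyces with Klebsiella, and our own plates will show whether it arises here.

**Plate quality.** Indicator at 0.5 McFarland will be spread uniformly by swab, because the dwindling load on a small loop can imitate distant suppression. Streaks will run as far as the plate permits, about 2 cm apart, with both ends marked. Replicate controls will be inoculated identically on agar of the same composition and age. Runs with uneven controls will be repeated.

**Scoring.** Each segment will be classed as normal, impaired or without growth. Impairment must exceed the variation among controls. Segment boundaries will be measured from the Bacillus edge.

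**Outcomes.** Segment length equals end distance minus start distance. Each streak will receive one total for complete inhibition and another for partial inhibition, summarized across runs by isolate and medium. Better growth near the band than farther away will trigger a flag. That growth will be described as confluent or as isolated colonies, the latter being possible resistant variants.

**Confirmation.** Flagged isolates will be retested with fresh suspension applied both toward and away from the band. Suppression recurring at a similar distance will support real activity, whereas fading that follows the stroke will indicate depletion. Serial dilutions of culture extract may be tested to support the presence of an inhibitor.

**Decisions.** Reproducible inhibition at any position will qualify an isolate for seed tests. Zone position will not be used to infer mechanism or potency. An isolate will be classed as inactive on a medium only when its streaks match the controls throughout.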